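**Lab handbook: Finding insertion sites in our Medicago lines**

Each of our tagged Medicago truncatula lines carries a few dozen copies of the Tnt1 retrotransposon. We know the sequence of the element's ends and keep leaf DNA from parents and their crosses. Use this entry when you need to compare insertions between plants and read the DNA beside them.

The usual route adds nested PCR, assuming that a degenerate primer's many sites will swamp the targets. That overestimates background, which apparently needs two inefficient priming events where a junction needs one.

1. Put one 19-base tail on an outward Tnt1 primer (26–32 matching bases) and on four walking primers ending in ten Ns and a six-base palindrome. Different palindromes reach different flanks.
2. Mix 35 ng DNA, 0.2 µM Tnt1 primer and 0.4 µM of one walker. Use Taq, since proofreading may damage the palindrome. Include single-primer tubes to reveal artifacts.
3. Cycle twenty times, annealing and extending at 72°C, to enrich flanks linearly.
4. **Anneal at 55–65°C for just one to three cycles, and never more than five.** This matters most, because further cycles accumulate walker-only products.
5. Dilute 25-fold into 0.4 µM tail primer mix and run 23–29 two-step cycles at 70–72°C to make products visible.
6. Read bands requiring both primers as junctions. If the walker alone gives bands, shorten step 4.
7. Clone before sequencing, since both ends match. Verify the Tnt1 boundary, because support comes from one maize element and recovery may be incomplete.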